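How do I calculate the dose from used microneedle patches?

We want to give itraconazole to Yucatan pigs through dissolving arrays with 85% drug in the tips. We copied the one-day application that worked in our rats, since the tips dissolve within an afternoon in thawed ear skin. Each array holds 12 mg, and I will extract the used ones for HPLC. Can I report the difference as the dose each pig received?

That subtraction could credit a pig with milligrams when it absorbed next to nothing. Drug lost to the dressing or skin surface counts as delivered, so the difference is only a ceiling.

The larger issue is your one-day application. Tips made mostly of poorly soluble drug can stay attached for days on a live pig and then leave with the backing. Thin rat skin and soaked ear skin probably wet them far more readily. An extra day can turn negligible delivery into a substantial, though variable, dose.

Run groups at one, two and three days. Put each used array under a microscope, and extract it along with its dressing and skin wipes. Surviving tips call for trying longer wear, but image insertion if possible, because shallow penetration looks similar. Use the earliest tolerated removal at which tips have gone, residue has stopped falling and plasma drug persists. Few formulations have been characterized, so don't assume two days suffices.

Then report F = (patch AUC / loaded dose) / (intravenous AUC / intravenous dose), where AUC is the area under the plasma curve.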